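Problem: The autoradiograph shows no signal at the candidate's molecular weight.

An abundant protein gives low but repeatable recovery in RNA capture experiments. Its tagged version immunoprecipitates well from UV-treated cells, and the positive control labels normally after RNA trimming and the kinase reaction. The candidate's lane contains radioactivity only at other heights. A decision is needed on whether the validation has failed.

Remedy: Identify those bands before dismissing them, as a minor form of the candidate may carry the RNA. Overlay a long tag exposure of the same membrane, seeking matches whose label needs UV and the tag. Normalize each species' net radioactivity to its own unsaturated tag signal. Claim a subpopulation only after excluding cleavage in the extract, even for forms present without UV. Suspect faster bands especially, and test whether they build up during incubation or decline with protease inhibitors. The blank main band may still bind RNA that labels inefficiently.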